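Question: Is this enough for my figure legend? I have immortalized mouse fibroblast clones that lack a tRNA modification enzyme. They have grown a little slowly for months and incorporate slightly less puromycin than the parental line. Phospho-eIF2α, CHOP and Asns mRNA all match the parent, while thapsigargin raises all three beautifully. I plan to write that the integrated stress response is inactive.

Best answer: Write that those markers were unchanged. Weak, persistent activation can escape all three, and thapsigargin validates them only for large responses. Measure ATF4 translation using a red reporter behind ATF4's upstream open reading frames, plus GFP from a second copy of the same promoter. By flow cytometry on four days, divide each clone's median per-cell red/GFP by that day's vehicle-treated parental median. Call the response active if values reproducibly exceed 1 across clones and both ISRIB and restoring the enzyme reverse the rise. Check that falling GFP alone isn't responsible.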